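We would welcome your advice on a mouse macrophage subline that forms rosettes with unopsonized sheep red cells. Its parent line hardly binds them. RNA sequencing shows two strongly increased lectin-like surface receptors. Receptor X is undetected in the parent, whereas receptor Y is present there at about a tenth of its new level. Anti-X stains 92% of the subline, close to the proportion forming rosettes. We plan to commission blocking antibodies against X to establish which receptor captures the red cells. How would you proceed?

Commission reagents for X and Y together. Macrophages display many receptors at once, so X could mark every rosetting cell without holding a single red cell. Y could be the working receptor, with too little on the parent to sustain a rosette. Your data cannot separate these possibilities.

Begin by listing every abundant, enriched surface candidate. Use domain predictions to rank them, but don't exclude any on that basis or for weak expression in the parent.

Next, express the predicted binding region of each in the same batch. Make a neighboring region separately as a comparator and second immunogen, and postpone finer mapping.

Incubate sheep red cells with each protein and measure binding by flow cytometry, including a known binder and a non-binder. An hour on ice at 100 µg/ml is a starting point to optimize. Lectins often bind weakly as monomers, so present all the proteins in the same multivalent format.

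Raise antibodies against each binding region. Compare rosette disruption over 0.1–100 µg/ml for an hour at 37°C, alongside an irrelevant antibody. Fab fragments will avoid complications from macrophage Fc receptors.

Then stain both lines with every antibody, with Fc receptors blocked. The minimum overlap between stained fractions p and q is p + q − 1. Use two-color staining, cross-adsorption and antibodies against the neighboring regions to distinguish shared display from cross-reactivity.

Credit a receptor when staining, red cell binding and disruption agree. If X fails both functional tests, it is probably a passenger. If it binds but its antibody doesn't block, keep it under consideration, because the antibody may miss the contact site. If nothing binds, check folding and try other domains. If rosettes persist after protease has stripped both receptors, widen the search.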